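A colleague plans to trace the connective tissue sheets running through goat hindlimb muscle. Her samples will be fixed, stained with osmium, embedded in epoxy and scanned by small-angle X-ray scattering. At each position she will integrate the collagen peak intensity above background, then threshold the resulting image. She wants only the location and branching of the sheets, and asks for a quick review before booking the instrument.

A map like this requires that collagen still gives peaks after preparation, so the embedding medium is the thing to review. The requirement fails for formalin-fixed muscle in Technovit 9100. There, on evidence from very little material, embedding removes the D-period peaks, and a threshold on their intensity overlooks connective tissue that is still present.

Her samples will be osmium-stained and set in epoxy, which keeps strong collagen peaks. Their intensity is therefore a sound way to find the sheets.

The period in this preparation is about 3.6% shorter than native. Because q = 2πn/D, each order lies a little under 4% higher in q, and she should centre her integration window on the peak she sees in the summed profile, as she would in any analysis. The shift would matter if she wanted to quote a native period, but it does not prevent her from seeing where a sheet runs or divides.

The plan is sound. She should book the instrument and segment by collagen peak intensity as proposed.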